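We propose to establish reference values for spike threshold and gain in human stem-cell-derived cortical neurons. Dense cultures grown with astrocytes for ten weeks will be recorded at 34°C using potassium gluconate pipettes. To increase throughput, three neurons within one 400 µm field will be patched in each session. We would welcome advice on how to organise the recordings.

Review. Each cell will have instruments pressed against it and its neighbours shortly before its normal properties are recorded. Recently handled cells can respond differently from rested ones. Newly fragmented intestinal organoids, for instance, are harmed by a cytokine dose that they tolerate an hour and a half later.

Your handling step is sealing. In rat cortical cultures at room temperature, it mechanically triggers a calcium wave that makes responding neighbours more excitable for minutes without altering input resistance. For warm human cultures this is only a suspicion, but your reference thresholds could come out low and your evoked firing high.

I recommend completing all three seals at minimal pressure, then waiting ten minutes from the last approach before measuring any cell. Check that interval in pilot pairs. Take a baseline from one recovered neuron, watch its voltage while sealing nearby, and retest at two, five and ten minutes. Analyse separately the cells that depolarise slowly for tens of seconds, and adopt a delay by which their threshold and gain have returned.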